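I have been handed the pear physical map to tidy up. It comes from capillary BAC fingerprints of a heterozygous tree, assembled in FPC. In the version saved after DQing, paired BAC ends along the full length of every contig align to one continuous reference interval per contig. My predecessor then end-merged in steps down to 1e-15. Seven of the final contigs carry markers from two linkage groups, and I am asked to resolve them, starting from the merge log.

Cutting all seven immediately could destroy good contigs, because one misplaced clone or wrong marker assignment can produce a conflict. I need to count the supporting clones first.

Is the merge log the right place to look? It misleads when false joins form in the initial build and survive the DQer, often holding even at 1e-60. In that case I would rank contigs by their share of questionable (Q) clones and anchor those above about 20%. That signal works unevenly across labs, so I would check it against random low-Q contigs.

Here, though, every contig already aligned to one interval, end to end, before merging. The initial build left no hidden chimeras for that ranking to find, and any real false join came afterward.

I will audit the merges as requested, weakest first. Where at least two clones support each of two chromosomes, I will undo the responsible merge. Where only one clone disagrees, I will remove it or fix its marker assignment. Then I will confirm that each resulting contig occupies one region.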